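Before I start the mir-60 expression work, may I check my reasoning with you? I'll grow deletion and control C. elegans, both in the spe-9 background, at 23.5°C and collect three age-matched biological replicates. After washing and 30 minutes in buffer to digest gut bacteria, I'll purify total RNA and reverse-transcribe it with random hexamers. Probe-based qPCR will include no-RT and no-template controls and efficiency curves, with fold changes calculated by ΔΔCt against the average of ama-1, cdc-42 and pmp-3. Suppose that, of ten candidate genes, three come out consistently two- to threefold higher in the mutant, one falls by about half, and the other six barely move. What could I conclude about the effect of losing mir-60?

You could conclude that losing mir-60 selectively raises three transcripts and lowers one under these conditions, with little effect on the other six.

Could the deletion be shifting your references instead? Their average would have to move about twofold, which is unlikely for three genes with unrelated functions. Such a shift would also move all ten candidates by the same factor, so it couldn't create changes in both directions, and six flat genes suggest that the baseline is steady. I'd trust the normalisation.

The three that rise are candidates for direct repression by miR-60, although qPCR alone can't establish that, and the one that falls is probably responding indirectly.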